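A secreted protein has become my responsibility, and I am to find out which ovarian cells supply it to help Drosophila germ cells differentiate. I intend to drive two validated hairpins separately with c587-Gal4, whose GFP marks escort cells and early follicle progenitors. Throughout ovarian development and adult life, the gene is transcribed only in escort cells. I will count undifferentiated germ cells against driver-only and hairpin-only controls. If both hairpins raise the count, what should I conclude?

Naming a cell type goes wrong when RNA interference removes a protein from cells that the reporter misses. That happens in the fly germarium with c587-driven piwi or Yb hairpins, which deplete the GFP-negative cap cells beside the stem cells. It requires those extra cells to make the target, though. My gene is transcribed only in escort cells, so a hairpin active in their neighbors would find nothing to silence. I will run the counts as planned and, if both hairpins raise them, conclude that escort cells supply protein needed for differentiation.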